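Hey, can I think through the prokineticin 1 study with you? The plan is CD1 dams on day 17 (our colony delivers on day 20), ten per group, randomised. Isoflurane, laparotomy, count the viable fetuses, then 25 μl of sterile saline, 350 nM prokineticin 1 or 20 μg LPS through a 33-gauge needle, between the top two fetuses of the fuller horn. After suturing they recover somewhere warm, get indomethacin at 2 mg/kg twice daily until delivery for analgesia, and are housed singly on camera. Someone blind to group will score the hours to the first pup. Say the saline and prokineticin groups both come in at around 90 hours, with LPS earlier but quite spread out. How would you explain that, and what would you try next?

I'd start with the saline group. Day 17 to day 20 is roughly 72 hours at most, so 90 hours means that the controls themselves are about a day late. Something common to all the groups seems to be holding labour back.

Could it be the anaesthesia, surgery or injection? Isoflurane relaxes the uterus, but clears quickly, and uterine handling tends to provoke inflammation and earlier delivery. Stress might shift birth by some hours, but it is a weak explanation for a consistent delay three days later.

So what does the time to the first pup actually respond to? In mice, prostaglandin F2α causes luteolysis, progesterone falls, and labour follows, with prostaglandins also supporting contractions. Indomethacin inhibits both COX-1 and COX-2, and 2 mg/kg twice daily until delivery is enough to act as a sustained tocolytic. Prokineticin 1 would be expected to promote labour largely through inflammatory signalling and prostaglandins, so the analgesic blocks its likely route. I'd see the same 90 hours whether the peptide was inactive or active but masked. LPS is a much stronger stimulus and could break through in some dams, giving earlier but scattered deliveries. That doesn't show that the assay could detect a gentler effect.

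My reading is that indomethacin has delayed labour and blunted the responses, leaving the prokineticin question unanswered. I'd agree a non-NSAID regimen with your vet, such as perioperative buprenorphine with bupivacaine at the incision, avoiding meloxicam and carprofen too. I'd first pilot saline and LPS alongside unoperated dams, looking for saline deliveries on day 20 and LPS deliveries within roughly a day of injection. Then I'd repeat prokineticin at the same dose, recording pup survival and, in a satellite group, progesterone. Only if it still matched saline would I try higher or repeated doses.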